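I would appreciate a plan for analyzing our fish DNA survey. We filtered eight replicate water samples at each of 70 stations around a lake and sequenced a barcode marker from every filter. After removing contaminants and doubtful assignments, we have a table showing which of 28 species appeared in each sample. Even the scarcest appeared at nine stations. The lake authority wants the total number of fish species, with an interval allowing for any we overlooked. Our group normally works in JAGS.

Treat stations as sites and filters as visits in a data-augmented occupancy model. Add all-zero species, give every species an inclusion indicator w, and calculate richness as N = Σw. Your excellent coverage may make N especially hard to converge.

1. Establish completeness first. A fish with occupancy ψ and per-filter detection p is missed with probability [1 − ψ(1 − (1 − p)^8)]^70. Average this over the community distributions from a pilot fit. I expect a value near zero.

2. If so, be ready for R-hat for N above 1.5, even infinite, with the priors below. The indicators can mix very slowly when nothing much remains undiscovered, so simply extending the run may not help. Assess the hyperparameters separately, as they usually converge. Start chains with different numbers of added fish included, and plot N for each, because chains frozen at 28 can pass for certainty. Tell the authority about any persistent sticking.

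3. If more than about 15–20% were missed instead, expect easier mixing but a wide, often inflated total. It would indicate only that fish may have been overlooked.

4. Use Beta(0.001, 1) for inclusion and normal priors with standard deviation 2.25 for logit-scale community means. Very wide normals with uniform inclusion produce absurd upper limits more often.

5. Add rows until fewer than 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling, or cap N at the drainage's known species pool.

6. Refit with alternative priors and covariates such as depth, since omitted predictors can yield precise underestimates. Inspect the low end of fitted detectability. Too much weight there inflates N, and too little deflates it. No check excludes fish that your primers barely amplify.

If the authority can do without a total, modeling only the 28 recorded species should be considerably faster.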